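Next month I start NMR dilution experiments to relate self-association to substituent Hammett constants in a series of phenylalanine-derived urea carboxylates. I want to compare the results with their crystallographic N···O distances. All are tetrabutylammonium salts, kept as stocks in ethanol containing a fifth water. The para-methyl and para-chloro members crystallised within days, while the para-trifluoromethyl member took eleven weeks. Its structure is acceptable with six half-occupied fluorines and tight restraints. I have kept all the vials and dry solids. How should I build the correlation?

Confirm the last member's substituent before giving it a Hammett constant. In a basic salt with NH para to CF₃, weeks in aqueous ethanol can leave a carboxylic acid in that position. Six restrained half-fluorines can mask the change. Your point would then have the wrong constant and an extra hydrogen-bonding group. Little evidence exists on how often this happens, and neither rate nor mechanism is established.

1. Set aside mother liquor, spare crystals and dry solid. Wash the crystals, because their composition may differ from the liquor's.
2. Record high-resolution negative electrospray spectra of all three. The converted anion is 23.998 Da lighter than the parent.
3. If you can, compare fluorine NMR spectra of old and fresh solutions for loss of the signal near −60 ppm.
4. Take out all six fluorine sites, refine the remainder and examine the difference density. Carboxyl appears as two peaks about 123° apart around a planar carbon, usually close to the ring plane. CF₃ appears as three at about 1.33 Å and 106°, or as a ring. This map and the masses are your deciding evidence.
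5. If you find carboxyl, refine two oxygens without restraints. Bonds near 1.21 and 1.31 Å indicate acid, while two near 1.25 Å indicate carboxylate. Place any proton using these lengths, the map and O···O contacts of 2.5–2.7 Å. Recount the cations and amend the formula, since hydrolysis releases acid.
6. Restore the split CF₃ only if fluorine is supported. Model a mixture only if the crystals themselves contain both species.
7. Require a featureless map, reasonable ellipsoids, balanced charge and agreement with the measured mass.

Treat any converted material as a separate compound, and try regrowing the parent rapidly from fresh solid in dry solvent. Recheck the stored stocks and prepare fresh solutions for the dilutions. Then plot log K and N···O distance against the para constants for the verified compounds, remembering that three points can only suggest a trend.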